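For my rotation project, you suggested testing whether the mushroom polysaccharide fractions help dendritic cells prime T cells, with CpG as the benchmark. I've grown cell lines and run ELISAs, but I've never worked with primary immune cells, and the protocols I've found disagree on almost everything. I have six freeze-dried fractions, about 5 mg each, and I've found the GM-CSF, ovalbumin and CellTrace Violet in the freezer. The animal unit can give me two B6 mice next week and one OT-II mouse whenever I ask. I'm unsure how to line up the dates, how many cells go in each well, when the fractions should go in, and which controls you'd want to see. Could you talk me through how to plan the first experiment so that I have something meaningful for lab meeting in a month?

I'd treat the DCs overnight, wash them, then add T cells, which limits direct effects of the fractions on T cells. Each run takes eleven days, so stagger the B6 mice to get a repeat, and request a second OT-II.

1. On day 0, plate two million marrow cells per bacteriological dish in 10 ml RPMI with 10% FCS, glutamine, antibiotics, 50 µM mercaptoethanol and 20 ng/ml GM-CSF. Freeze spare marrow. Add 10 ml on day 3 and replace half on day 6.
2. On day 7, seed 10,000 loosely adherent cells per round-bottom 96-well, in triplicate. Add ovalbumin (10 or 50 µg/ml) with fractions (10 or 100 µg/ml) or CpG (0.3 µM).
3. On day 8, save supernatants for IL-12p40 ELISA and wash twice. Isolate OT-II CD4 cells (order a negative selection kit now), label with 5 µM CellTrace Violet, and add 100,000 per well in 200 µl.
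4. On day 11, measure division and live CD4 counts by flow cytometry.

Include T cells alone, DCs plus T cells without antigen, ovalbumin without adjuvant, and each fraction without ovalbumin. A hit beats ovalbumin without adjuvant, usually most clearly at the lower antigen dose.

If CpG raises IL-12p40 but reduces division, the DCs may be making suppressive nitric oxide and prostaglandin E2 despite washing. Check in your repeat by blocking both, adding 40 µM L-NMMA plus 10 µM indomethacin to extra co-cultures with and without CpG.

Dissolve the fractions at 5 mg/ml in endotoxin-free water and freeze aliquots. Test them for endotoxin, the classic false positive, using recombinant factor C, because fungal glucans trigger standard LAL assays.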